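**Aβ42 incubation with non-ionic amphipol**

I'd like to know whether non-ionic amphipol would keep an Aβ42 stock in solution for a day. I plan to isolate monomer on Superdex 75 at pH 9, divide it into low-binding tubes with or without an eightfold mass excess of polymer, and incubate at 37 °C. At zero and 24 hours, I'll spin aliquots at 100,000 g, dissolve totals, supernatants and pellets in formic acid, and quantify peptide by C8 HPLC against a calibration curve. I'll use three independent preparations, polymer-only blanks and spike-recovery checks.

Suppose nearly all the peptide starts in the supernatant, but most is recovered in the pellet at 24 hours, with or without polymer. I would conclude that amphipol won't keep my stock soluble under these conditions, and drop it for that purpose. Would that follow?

The question I need to settle is whether peptide in the pellet really means that the stock has left solution. Amphipol could bind Aβ42 and make it sediment faster without precipitating it. However, free polymer particles and small peptide complexes should sediment only slowly during an ordinary clearing spin at 100,000 g. More directly, nearly all the peptide stays in the supernatant at time zero with polymer present. Pelleting a day later therefore points to growth into much larger assemblies. Those might be fibrils, amorphous aggregates or polymer-containing clusters, but none would give you the soluble stock you want.

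Could loss to the tube imitate aggregation? That would be a concern if you measured only disappearance from the supernatant, but you recover the peptide in the pellet and measure totals too. Formic acid should dissolve the aggregates, and any incomplete dissolution would tend to understate the pellet. Polymer might interfere with the C8 separation or peptide recovery, but the polymer-only blanks and spike checks address that.

I also wonder whether the test is unfair to the amphipol. Pre-existing seeds could overwhelm a protective effect, yet isolating monomer by size exclusion at pH 9 is a sensible way to minimise them. A different polymer ratio or colder storage might work better, but you restrict your conclusion to these conditions. Similarly, two time points could conceal a delay in aggregation, although a delay that ends before 24 hours would not meet your requirement. Soluble oligomers would complicate a favourable result, since staying in the supernatant does not prove that peptide is monomeric, but they cannot rescue a stock that mostly pellets.

I think your conclusion would follow, and I am confident that the risk of a misleading negative is low. I would go ahead as planned and, given that result, drop this amphipol for keeping the stock soluble for a day at the tested concentration, ratio, pH and temperature.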